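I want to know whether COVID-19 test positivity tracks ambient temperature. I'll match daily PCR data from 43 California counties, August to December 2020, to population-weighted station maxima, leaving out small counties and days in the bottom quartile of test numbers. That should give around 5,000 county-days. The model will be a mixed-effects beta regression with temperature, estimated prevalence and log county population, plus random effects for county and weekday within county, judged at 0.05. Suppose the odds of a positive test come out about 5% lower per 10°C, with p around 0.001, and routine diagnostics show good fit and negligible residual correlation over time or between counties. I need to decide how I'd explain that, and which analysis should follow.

It helps to follow the virus to the PCR well. It has spent several days replicating in an airway at a fairly steady temperature, so the weather on the test day cannot have caused that infection. That weather can, however, influence whether its host attends and how many uninfected people join the queue. Once swabbed, the virus may wait at an outdoor site, ride in a courier's vehicle and sit until extraction.

Could heat destroy the signal during those waits? The virus may lose infectivity, but PCR needs only a short stretch of RNA, which is fairly durable in transport medium. Losing 5% of positives would take, very roughly, an extra cycle or more of signal loss per 10°C across all specimens. That could happen at poorly run sites, but is less likely statewide with routine cooling.

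You might also wonder whether 5,000 observations guarantee significance. They don't, because an uninformative predictor still passes at 0.05 only about one time in twenty when the errors are properly modelled. Correlated residuals could inflate that rate, but your diagnostics argue against them. Smooth seasonal change remains relevant to the explanation, since California cooled as the winter wave grew and estimated prevalence may lag actual infections.

I would report a modest association, with about 5% lower odds per 10°C at equal estimated prevalence, equivalent to positivity falling from 10% to roughly 9.5%. Seasonal epidemic timing and changes in who gets tested are my leading explanations, although this model cannot separate them from a transmission effect. Next, fit same-day and lagged temperatures with a flexible calendar-time term, and examine positive and negative test counts separately. An effect that vanishes with calendar adjustment suggests season, one at roughly one to two weeks suggests transmission, and a same-day effect suggests attendance or handling. Ct values and transport times could distinguish those last two.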